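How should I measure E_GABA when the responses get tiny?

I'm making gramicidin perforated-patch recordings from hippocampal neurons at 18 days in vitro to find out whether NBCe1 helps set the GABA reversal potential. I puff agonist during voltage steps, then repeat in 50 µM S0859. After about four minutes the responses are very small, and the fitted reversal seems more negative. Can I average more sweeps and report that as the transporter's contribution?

Your reversal estimates come from finding where a line, I = g(V − E_GABA), crosses zero. Changing anion gradients mainly moves the crossing, while inhibiting receptors flattens the line. Once it is nearly flat, small subtraction errors produce large apparent shifts, which averaging won't cure.

That matters because 50 µM S0859 can itself eliminate postsynaptic GABA-A responses on your timescale. This hasn't been widely characterised, and you shouldn't assume a lower dose is safe.

Check in whole-cell mode with tetrodotoxin, known chloride and heavy pH buffering. Deliver 30 µM isoguvacine across several voltages at baseline, in drug and after washing. Work out 1 − g_drug/g_baseline and compare with time-matched vehicle. If conductance is lost, mimic that loss with gabazine in your perforated recordings and see whether the apparent shift returns.

For your actual question, use NBCe1 knockdown or deletion, checked by pH recovery. Resting E_GABA may well stay put. Unless that approach reproduces the shift with normal GABA-A conductance, say only that S0859 reduced the responses and that receptor and transporter effects remain unseparated.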